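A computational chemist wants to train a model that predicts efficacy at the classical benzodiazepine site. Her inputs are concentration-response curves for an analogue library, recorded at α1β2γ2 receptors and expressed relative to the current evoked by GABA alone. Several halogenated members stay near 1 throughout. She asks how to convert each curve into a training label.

Suppose, for illustration, that a compound multiplies current by P through the classical site and by Q elsewhere. Her curves measure A = PQ. Both P = Q = 1 and P = 1.5, Q = 2/3 give A = 1, so flatness cannot justify a zero label.

Flumazenil blocks the site, setting P to 1:

B = I(GABA + flumazenil + compound) / I(GABA + flumazenil) ≈ Q.

Before labelling flat compounds, especially 4′-halogenated ones, measure B across 1–3000 nM with 3 µM flumazenil, correcting for rundown. If B falls progressively below 1, label the compound "possible opposing actions", since cancellation remains an inference.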